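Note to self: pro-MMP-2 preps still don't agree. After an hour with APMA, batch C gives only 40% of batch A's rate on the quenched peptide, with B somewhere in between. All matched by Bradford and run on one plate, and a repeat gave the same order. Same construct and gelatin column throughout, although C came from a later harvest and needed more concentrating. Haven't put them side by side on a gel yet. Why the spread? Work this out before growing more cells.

My best bet is that C contains less intact pro-MMP-2 per microgram, because Bradford only matches total protein. Gelatin also captures fibronectin, and a later harvest gives more time for that to accumulate and for the enzyme to degrade. Needing more concentrating fits a poorer yield. Next is TIMP-2, which co-purifies bound to the proenzyme and inhibits it after activation. Aggregation in the concentrator and slower activation come after that.

I'll run the gel first, with 2 µg of each batch, reduced, before and after APMA, alongside BSA standards. The proenzyme should be near 72 kDa and shift to about 62 kDa. A weaker band in C with extra material above 200 kDa points to fibronectin, smaller fragments before APMA suggest degradation, and a band near 21 kDa suggests TIMP-2, though that may need a blot. If the rates agree once normalised to the 72 kDa band, I have my answer.

The same day, I'll activate each batch with fresh 1 mM APMA at 37 °C and sample at 0, 0.5, 1, 2 and 4 hours. If C catches up, it just needs longer. I'll also preincubate activated A with C for 30 minutes. A rate below the sum of the two means excess inhibitor, although an additive result won't exclude TIMP-2 that is already tied up. If C still looks clean and converts fully, I'll check for aggregates by gel filtration and titrate active sites with TIMP-2.

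Gel filtration should remove fibronectin and aggregates, while heparin Sepharose can separate free proenzyme from the TIMP-2 complex. If C is mostly degraded, I'll drop it and work with A.

For the next prep, I'll harvest at A's time point, pool only the peak fractions to limit concentrating, and freeze single-use aliquots in buffer containing 5 mM calcium chloride. Any Brij-35 goes in after concentrating, since it accumulates and skews Bradford. From now on, I'll match batches by active enzyme and keep A as the reference.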